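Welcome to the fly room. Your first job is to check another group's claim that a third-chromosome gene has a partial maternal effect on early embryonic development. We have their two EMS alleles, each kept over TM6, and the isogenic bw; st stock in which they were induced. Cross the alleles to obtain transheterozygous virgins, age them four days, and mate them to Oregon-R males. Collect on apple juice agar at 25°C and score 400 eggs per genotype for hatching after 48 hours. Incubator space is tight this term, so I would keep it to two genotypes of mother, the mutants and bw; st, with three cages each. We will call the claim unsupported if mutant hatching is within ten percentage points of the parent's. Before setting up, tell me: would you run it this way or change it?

Much of the design holds up. Crossing two independent alleles should complement unrelated EMS lesions. Oregon-R fathers give every embryo a wild-type copy, so recessive zygotic lethality cannot masquerade as a maternal effect, although the verdict will cover only effects that a paternal copy cannot rescue. Forty-eight hours is ample for hatching at 25°C, and 400 eggs per genotype give a standard error on the difference of at most about 3.5 points, before variation between cages.

The weak point is the reference. The bw; st stock matches the mutagenized third chromosome, but an isogenic stock is inbred, and its mothers may lay many eggs that fail for unrelated reasons. Oregon-R fathers cannot repair poor egg quality. The mutant mothers come from two balanced stocks and may be more heterozygous on the other chromosomes, so they need not share that handicap. If, for illustration, the parent hatched at 65% and the mutation reduced an otherwise healthy 90% to 65%, the rule would dismiss a substantial effect. Nothing stated shows that the parent is unhealthy, but with only these genotypes, two similarly low values would be uninterpretable.

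Sibling mothers carrying TM6 would be convenient, but the balancer brings its own effects. Daughters without TM6 from a cross of a mutant stock to bw; st are better, because they retain the parental third chromosome background, carry one working copy of the gene, and should share much of any hybrid vigor. They can be raised alongside the mutants.

The design should be changed by adding these heterozygous mothers in three cages, staggering collections in matched blocks if space requires. The claim should be called unsupported only if the mutants are within ten points of a control that itself hatches well, around 85% or better. Poor parental hatching is only a risk, but confidence is fairly high that the extra genotype is worth its space.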